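An antibody added to stimulated endothelial cells is meant to mark where their granules release a clotting protein. It also traps that protein. Combine it with an actin-disrupting drug, and granules fuse with one another far more often, probably because membrane retrieval stalls. The drug gets the credit, although it does little alone.

Plant scientists, meanwhile, measure photosynthesis with intense flashes. In Arabidopsis kept cold and brightly lit for days, flashing more often than hourly can inhibit the plants, possibly by overloading electron carriers while repair is slow. The result looks like cold injury.

In both cases, the means of observation changes how living material answers the treatment. Now try a prediction.

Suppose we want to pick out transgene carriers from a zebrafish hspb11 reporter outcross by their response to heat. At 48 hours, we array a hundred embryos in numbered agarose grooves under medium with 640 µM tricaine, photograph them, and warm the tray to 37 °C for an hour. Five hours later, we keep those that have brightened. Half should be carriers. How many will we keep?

Like the antibody and the flashes, tricaine is there to help us look, and it acts during the treatment. Those examples warn us of an interaction, but can't give its direction. Here the response disappears, so we would keep next to none, and throw away about fifty carriers.

Mild heat appears to induce this reporter by driving muscle activity, and embryos anaesthetised for that one hour look like unheated ones. So preserve their identities in small, numbered wells where they can wriggle. Skip the first photograph, set aside 20–30 unheated siblings for comparison, and heat the rest in plain medium. Add tricaine only when you score them, 4–5 hours later; if you only need carriers, rather than proof that they respond, omit the heat and pick them by the baseline muscle and notochord fluorescence already visible at 48 hours.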